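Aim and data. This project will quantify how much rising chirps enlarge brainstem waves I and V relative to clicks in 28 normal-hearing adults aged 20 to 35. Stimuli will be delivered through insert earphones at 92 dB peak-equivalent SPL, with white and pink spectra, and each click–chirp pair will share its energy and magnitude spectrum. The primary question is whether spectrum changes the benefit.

Estimate benefit by cochlear band, using recorded responses to both stimuli. We will subtract successive highpass-masked averages (8, 4, 2, 1 and 0.5 kHz), align each pair, integrate absolute amplitude per wave, and bootstrap 100 × (chirp − click)/click over participants.

A timing-only analysis would miss the basal shrinkage that loud chirps cause, probably by desynchronizing on- and off-frequency excitation. We predict that pink stimuli will enlarge this shrinkage with no additional percentage gain apically, leaving less benefit than white even for wave V. Because prior support is modest, we will test the spectrum-by-band interaction directly.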